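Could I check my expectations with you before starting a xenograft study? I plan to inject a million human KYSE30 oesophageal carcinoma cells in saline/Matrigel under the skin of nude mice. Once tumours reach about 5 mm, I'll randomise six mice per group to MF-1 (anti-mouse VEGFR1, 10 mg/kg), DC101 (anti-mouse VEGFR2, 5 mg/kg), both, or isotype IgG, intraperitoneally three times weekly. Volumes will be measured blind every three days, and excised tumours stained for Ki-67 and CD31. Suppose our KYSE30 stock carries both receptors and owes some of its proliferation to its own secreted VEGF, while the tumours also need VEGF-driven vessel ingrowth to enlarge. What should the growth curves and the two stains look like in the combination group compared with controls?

Your tumours will contain two VEGF-responsive populations, human carcinoma cells and mouse stroma. Could the antibodies act directly on the carcinoma? They would have to bind the human receptors well enough to interrupt the autocrine loop, and MF-1 and DC101 are mouse-selective, so that is unlikely. The loop should keep running in every group. Human VEGF does activate mouse receptors, however, so the tumour can recruit host vessels, and your antibodies can block that step.

The readouts respond to different things. Volume reflects cell production minus loss, plus stroma, necrosis and any residual Matrigel. A mouse-reactive CD31 antibody reports host endothelium. Ki-67 reports cycling cells, whatever is driving or limiting them. Cells short of oxygen and nutrients leave the cycle, so Ki-67 can fall with no direct drug action on the carcinoma. Conversely, cells beside surviving vessels can keep cycling, so scoring only hotspots could hide a real effect. Use a human-specific Ki-67 antibody and sample across the viable tumour. If host blockade did nothing, the curves and both stains should resemble the isotype group.

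Given your assumption that enlargement needs vessel ingrowth, I would expect the combination curves to separate from controls over roughly one to two weeks and stay clearly flatter, probably below either single antibody. Expect slowed growth rather than disappearance, since some vessels will already be established at 5 mm and your DC101 dose is modest. CD31 vessel density should be lower. Ki-67 will probably be moderately lower overall, with plenty of positive cells remaining near vessels and possibly more necrosis further away. That pattern would support a requirement for host VEGFR signalling, with the proliferation change being secondary. It would not test the autocrine contribution, which needs human-specific receptor blockade or knockdown in KYSE30.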